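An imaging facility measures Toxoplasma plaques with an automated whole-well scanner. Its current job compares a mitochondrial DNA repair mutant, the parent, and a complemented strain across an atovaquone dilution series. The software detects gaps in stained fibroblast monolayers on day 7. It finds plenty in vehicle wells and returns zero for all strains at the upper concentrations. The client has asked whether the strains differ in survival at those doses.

A count of gaps reflects how fast parasites grow as well as how many survive. Living parasites that have not yet cleared host cells register as zero.

**1. What should the facility change?**

It should incubate longer under continuous drug. Repair mutants can grow so slowly in atovaquone that a week is insufficient, and no detection threshold can find a gap that has not formed. The upper doses may still separate the strains. Washing the drug out early would change the question to one about recovery.

**2. How should the new run proceed?**

Seed about 500 tachyzoites per well on confluent fibroblasts, in wells large enough to resolve individual plaques. Allow 4–5 hours of drug-free invasion. Aspirate, add atovaquone at several concentrations, such as 1.5–3 μM, and leave it until fixation. Put matched vehicle on separate plates.

Keep scoring plates off the scanner and undisturbed. On days 5 and 7, view spares with a high-power objective, looking for groups of healthy vacuoles without clearing.

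Fix one treated set on day 5 and the vehicle plates on days 5–7. Fix the main treated plates for every strain together at about day 12. Use methanol, stain with crystal violet, and verify under a stereomicroscope that the software includes small plaques. For each strain, report 100 × treated plaques / vehicle plaques and both fixation days.

**3. What can the client conclude?**

Many plaques on day 5 point to resistance, and plaques arising only later point to tolerance. Retest survivors from an unfixed well, since high survival with the same delay argues against rare mutants. Test unrelated drugs for equally long to assess specificity, and allow that complementation may rescue only partly. Late plaques cannot separate slow division from quiescence followed by regrowth as drug decays. The schedule derives from just one lineage, so adjust it to what the spares show.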